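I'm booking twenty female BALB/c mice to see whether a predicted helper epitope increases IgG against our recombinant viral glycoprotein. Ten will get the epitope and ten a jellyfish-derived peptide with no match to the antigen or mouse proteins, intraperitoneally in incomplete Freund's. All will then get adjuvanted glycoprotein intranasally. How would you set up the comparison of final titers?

Book another group for incomplete Freund's without peptide, and take it through every nasal dose to the final bleed. At least one control peptide resembling neither antigen nor mouse proteins reduces titers about threefold in this regimen. If yours does too, an inactive epitope will appear to triple the response. Only measurement can tell you whether it does.

Use ANOVA on log titers and inspect each peptide's confidence interval against adjuvant alone, reporting any suppression. Say the epitope raised IgG only if it surpasses both the jellyfish peptide and adjuvant alone.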